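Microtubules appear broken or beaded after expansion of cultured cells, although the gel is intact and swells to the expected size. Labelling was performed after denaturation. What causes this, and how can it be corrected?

The likeliest cause is microtubule damage during fixation, which expansion then reveals. Formaldehyde alone preserves them poorly, and cold washes depolymerise them. Skip the PBS rinse and fix for 10 minutes in 3% formaldehyde with 0.1% glutaraldehyde in PEM buffer at 37°C, then quench with fresh 0.1% sodium borohydride. Methanol at −20°C for five minutes is a good alternative if membranes do not matter.

Next most likely is sparse labelling, because some antibodies recognise denatured tubulin poorly. Wash out the SDS thoroughly and combine alpha and beta tubulin antibodies that work on western blots, overnight at two to five times your usual concentration.

Otherwise, weak anchoring may be losing tubulin, or incomplete denaturation may be making filaments snap as the gel swells. Dim, patchy filaments call for fresh anchoring reagent, while bright fragments with clean gaps call for longer denaturation, especially after glutaraldehyde.

To distinguish these quickly, stain an identically fixed, unexpanded coverslip and restain a piece of your existing gel. Breaks on the coverslip implicate fixation, whereas gaps that fill on restaining implicate labelling. Fine damage can be invisible before expansion, so include the improved fixation in your next run regardless. If beading persists, label before gelation with a biotinylated secondary and detect it with fluorescent streptavidin after denaturation.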